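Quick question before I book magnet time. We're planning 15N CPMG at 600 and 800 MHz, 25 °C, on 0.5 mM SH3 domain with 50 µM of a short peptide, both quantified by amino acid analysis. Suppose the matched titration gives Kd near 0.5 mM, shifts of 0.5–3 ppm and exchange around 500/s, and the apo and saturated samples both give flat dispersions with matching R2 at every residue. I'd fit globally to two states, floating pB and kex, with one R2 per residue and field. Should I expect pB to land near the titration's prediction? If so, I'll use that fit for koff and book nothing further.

Peptide is the limiting partner here, and with the protein concentration about equal to Kd, roughly half of it will be bound. Solving the binding quadratic gives 24 µM complex and 26 µM free peptide, so the bound fraction of the protein you observe is about 4.9%. That is a comfortable minor population for CPMG. Since kex is koff plus kon times free peptide, 500/s divides into about 475/s for dissociation and 25/s for association.

The main way pB could go astray is fast exchange, where the data fix only its product with the squared shift difference. Taking your shifts as the full nitrogen differences between free and bound, they span about 190 to 1,150 rad/s at 600 MHz and 250 to 1,530 rad/s at 800 MHz. They therefore straddle kex. The largest are on the slow side, where the dispersion amplitude approaches the 25/s association rate and the curve shape reports the shift. Fitting these together with the smaller shifts at two fields should separate population from shift. Amplitudes of roughly 3 to 20/s are well above typical errors of a few tenths, and pulsing up to 1 kHz will refocus most of the exchange.

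A single R2 per residue and field could mislead if the bound state relaxed differently, but your matching apo and saturated values rule that out. Their flat dispersions likewise argue against a separate millisecond process within either state. Concentration error is small after amino acid analysis, and even a 20% error in Kd moves the predicted pB by only about a tenth of its value. Moreover, koff is kex times the free fraction, so a pB of 4% or 6% would change it by only about 1% at a given kex. Its precision will be set mainly by kex, which sits well within the CPMG window.

On those suppositions, yes, expect pB close to 5%. Book the two fields, take koff as kex multiplied by one minus pB, and book nothing further.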